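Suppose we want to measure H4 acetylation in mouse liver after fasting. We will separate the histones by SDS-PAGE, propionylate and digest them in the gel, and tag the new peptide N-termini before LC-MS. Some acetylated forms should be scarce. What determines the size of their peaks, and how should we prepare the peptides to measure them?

Let n be the amount of a peptide recovered and f the fraction labeled by phenyl isocyanate (PIC). The sample then holds fn of labeled peptide and (1 − f)n of unlabeled peptide, 119.0371 Da lighter.

Assume a linear detector response, with factor k for the labeled form. The area we quantify is then A = kfn. If reliable integration requires an area T, the smallest measurable amount is T/(kf). As f falls, faint forms drop out first.

For propionylated histones extracted from gels, the in-solution recipe of 1% PIC for 60 minutes leaves f appreciably below one. That is an observation of unknown cause, and the algebra does not predict it.

To raise f, extract without formic acid and buffer the peptides at pH 8.5, since only unprotonated amines react. Stronger, longer labeling raises f, though not necessarily to one, so search with N-terminal PIC as a variable modification. For the liver samples, add 3 µl of fresh 5% PIC in acetonitrile per 10 µl of peptides in a fume hood, and incubate for 90 minutes at 37 °C.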